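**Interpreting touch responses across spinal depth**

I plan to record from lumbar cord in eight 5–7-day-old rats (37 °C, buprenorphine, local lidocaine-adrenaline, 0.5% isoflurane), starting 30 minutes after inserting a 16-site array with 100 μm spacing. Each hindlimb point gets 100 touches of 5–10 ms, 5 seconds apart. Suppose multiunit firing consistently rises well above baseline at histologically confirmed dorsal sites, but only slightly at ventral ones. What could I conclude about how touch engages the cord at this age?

The detail that matters is the isoflurane, because it does not act equally at all depths. Volatile anaesthetics suppress movement largely within the cord, and ventral interneurons and motoneurons are generally more sensitive than dorsal neurons receiving direct afferent input. Touch reaches motoneurons through several synapses, each of which can be depressed, and buprenorphine may dampen these reflex pathways further.

Is 0.5% enough to matter? It is light, roughly a quarter of the concentration needed to prevent movement to a noxious stimulus at this age, so I would not expect it to silence the cord. However, a brief touch is a weak input, and modest depression could keep ventral cells below spike threshold while dorsal cells still fire. The bias runs in exactly the direction of your result, and comparing depths within each pup does not cancel it. Awake pups of this age also have readily evoked cutaneous reflexes, so touch can reach their motor circuits.

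You could conclude that hindlimb touch reliably drives dorsal horn firing by days 5–7, and that ventral spiking is weak under this drug regimen. The histology supports that depth assignment, and consistency across eight pups would make it convincing. You could not conclude that touch normally engages the ventral cord only weakly, or that the connections are immature. Multiunit recording also misses subthreshold input, so little firing need not mean little synaptic drive.

To separate these explanations, repeat the same touches at the same sites after isoflurane washout, with analgesia maintained and ethical approval, while recording hindlimb EMG. If ventral responses grow substantially relative to dorsal ones, anaesthesia was exaggerating the gradient. If they stay small at sites that fire well during spontaneous twitches, you would have good evidence that this stimulus mainly recruits dorsal neurons, at least in the presence of buprenorphine.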